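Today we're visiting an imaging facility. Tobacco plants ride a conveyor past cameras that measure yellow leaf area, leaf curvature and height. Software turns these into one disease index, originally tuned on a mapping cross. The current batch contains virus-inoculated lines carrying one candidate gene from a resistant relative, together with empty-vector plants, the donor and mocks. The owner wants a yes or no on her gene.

Export the three measurements and analyse each one on its own against the susceptible controls. That matters more than anything else I'll say. A gene taken out of its donor may bring only part of the protection. It can cut virus tenfold and nearly abolish one symptom while barely touching another. The software folds that stubborn symptom into its index, and the plant comes out looking sick. A better camera won't fix that.

Start with the old cross. Were progeny homozygous for the resistant locus sicker than the donor? Then expect partial protection. Were heterozygotes intermediate? Then dosage may matter too.

Next, take about ten plants per line, enough for large effects. Express each trait relative to mocks of that same line, and hide the labels from anyone adjusting the images. Don't add the traits up, and don't take the worst.

Image repeatedly, perhaps on days 10, 14 and 28, following the pace of disease in controls. A small early difference can disappear, and a green plant can yellow later.

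Now run a Mann–Whitney test for each trait, line against empty vector, and correct for all your comparisons. Measure virus in young tissue by quantitative PCR, and divide the control's load by the line's. Ask which traits follow that ratio. You have to look, because the evidence for this split rests on one gene, host and virus. If you pick your trait afterwards, declare it before the repeat.

When does she get her yes? When independent lines reproducibly carry less virus and improve in at least one trait. Whatever persists, she reports as incomplete protection. Healthier plants with just as much virus suggest tolerance.

There are two final checks. If Agrobacterium delivered the virus, confirm without bacteria, since the gene might only hinder delivery. And before telling her no, verify the splice isoform and that the protein accumulates.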